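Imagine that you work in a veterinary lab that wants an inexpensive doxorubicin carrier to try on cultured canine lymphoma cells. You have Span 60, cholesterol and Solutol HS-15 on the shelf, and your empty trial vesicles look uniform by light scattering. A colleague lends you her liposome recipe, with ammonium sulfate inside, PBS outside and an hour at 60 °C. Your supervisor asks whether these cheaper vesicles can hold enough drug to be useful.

A quick run of that recipe would make a usable carrier look poor, and you would probably blame the ingredients. But ask why the recipe uses heat. Rigid phospholipids barely admit drug until warmed. Your membranes admit it at room temperature, and heating seems to let their gradient leak away. That gradient keeps the core acidic, so incoming doxorubicin becomes charged and stays there.

Now consider the buffer. It is the uncharged drug that crosses, and with a pKa near 8.2, most is charged in PBS. Go to pH 9 Tris and you can expect about twice the entrapment, probably for that reason.

So here is what you do. Combine Span 60, cholesterol and Solutol at a molar ratio of 55:35:10 and hydrate in 120 mM ammonium sulfate. Sonicate and extrude now, while there is no cargo to spill. Just before loading, replace the outside liquid with 0.1 M Tris, pH 9.0. To nine volumes, add one volume of 1 mg/mL doxorubicin in saline, starting near one part drug to ten parts membrane by mass. Then put it in a dark cupboard at room temperature for about an hour. You needn't stir.

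Take samples at 15, 30 and 60 minutes to find the peak. Keep part of each whole, and spin the rest promptly at 4 °C. Dilute the whole sample and supernatant equally into 1:1 isopropanol and Tris, and read at 482 nm against matched standards. Divide the supernatant concentration by the total, subtract from one and multiply by 100. Expect around half to two thirds, so remove the free drug before treating cells.

Is all of that the gradient's work? No, and vesicles with Tris on both sides will show how much happens without it. Also spin a tube without vesicles and compare total drug before and after, because alkali can precipitate or destroy doxorubicin. This advice rests on little data, so try both temperatures on your first batch.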